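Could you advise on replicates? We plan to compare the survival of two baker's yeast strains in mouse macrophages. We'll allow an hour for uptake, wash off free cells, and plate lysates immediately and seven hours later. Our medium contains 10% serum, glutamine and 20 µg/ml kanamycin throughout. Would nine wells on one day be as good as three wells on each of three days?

An antibiotic left on phagocytes for hours makes me pause, because cells can drink in a drug intended for their surroundings, and replication can't remove the resulting bias. That is probably why maintenance kanamycin can lower intracellular bacterial counts and make the more sensitive strain seem a worse survivor. With bacteria, I'd advise a short kill, drug-free incubation and supernatant plating.

However, the drug has to be able to harm whatever you count. Yours are yeasts, which kanamycin at this dose doesn't inhibit, so keep your medium.

Choose three days, with both strains in triplicate at each time point. Divide final by baseline counts, and treat each day as one independent replicate.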